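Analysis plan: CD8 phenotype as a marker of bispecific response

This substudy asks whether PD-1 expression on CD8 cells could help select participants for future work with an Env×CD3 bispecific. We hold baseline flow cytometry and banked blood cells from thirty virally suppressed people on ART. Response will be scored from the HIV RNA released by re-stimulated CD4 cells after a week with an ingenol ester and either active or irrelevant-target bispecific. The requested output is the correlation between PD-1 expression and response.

Above all, each participant needs a vehicle arm and an ingenol-only arm before receiving a response score. Ingenol esters are PKC agonists, and pretreatment alone can lower re-stimulated RNA in some people. Their cells may show no added benefit from a working bispecific. Correlating the two-arm scores directly could therefore blame poor CD8 function for an agonist effect, or dilute a real association.

1. Divide each sample into replicate cultures of vehicle (V), ingenol (A), ingenol with irrelevant bispecific (C), and ingenol with active bispecific (T). Keep total bispecific concentration equal in C and T, and include antiretrovirals at every stage.
2. Isolate CD4 cells after seven days and re-stimulate the same viable number from each arm, including V, for three days.
3. Use the RNA ratio A/V to mark participants whose decline exceeds replicate variation. Register the cutoff before anyone sees T.
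4. Inspect C/A, which should be close to one. Other values suggest target-independent CD3 effects.
5. Score response as 100 × (1 − T/C), using replicate medians and a rank-sum test. Note wherever C is too near the quantification limit to show another decline.
6. Present scores and their Spearman correlation with PD-1 for the whole cohort, then for marked and unmarked participants. Plot PD-1 against A/V as well. An association that appears only after pooling may reflect the agonist.
7. Label marked participants with null scores as inconclusive, and do not treat them as established non-responders. Request extra donors in case around half are marked.

That fraction rests on sparse evidence and will be revised from our own ratios. Neither the mechanism nor the predictive value of marking is established, so everyone remains in the analysis. Any resulting marker will describe RNA reduction only. Lower RNA is not proof that cells died, and newly activated proviruses can conceal deaths that did occur.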